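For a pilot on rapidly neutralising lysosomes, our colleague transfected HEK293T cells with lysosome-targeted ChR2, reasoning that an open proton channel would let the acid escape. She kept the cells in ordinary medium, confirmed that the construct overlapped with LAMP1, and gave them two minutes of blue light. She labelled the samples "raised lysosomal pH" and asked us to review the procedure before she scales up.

That label is probably backwards. With V-ATPase active, ChR2 acidifies HEK293T lysosomes, perhaps because escaping cations make proton pumping easier. It raises pH only once the pump is blocked. She can check with pHrodo Red dextran, which brightens on acidification; the response should reverse with bafilomycin A1.

For inhibitor-free alkalinisation, she should switch to the lysosome-targeted chloride pump NpHR3.0, coexpress lysosomal pHluorin, and stimulate at 594 nm. Under dim 488 nm imaging, she should confirm brightening within about three minutes, with flat opsin-free controls, before scaling up.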